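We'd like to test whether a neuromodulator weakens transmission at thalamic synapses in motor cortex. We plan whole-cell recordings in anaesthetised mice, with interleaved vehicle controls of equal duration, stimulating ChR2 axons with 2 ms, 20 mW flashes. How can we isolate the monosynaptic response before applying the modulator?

Rundown is what most people would ask about, but your time-matched controls cover it.

I'd look instead at how the isolation method could affect the quantity being measured. Methods inherited from another preparation often contain a compensating step, whose side effects come along even when its purpose doesn't.

The slice method uses tetrodotoxin (TTX) to stop spikes and 4-aminopyridine (4-AP) to recover release. Besides being a convulsant, 4-AP boosts release, so it could mask a modest suppression. And in vivo, with your illumination, direct responses persist without it while indirect ones vanish. That difference from slices is an observation whose cause isn't known.

Record a baseline, then apply TTX alone at 1 mM to the surface, since bath concentrations might leave deep cells firing. Check that current injection evokes no spikes, and keep the light at 20 mW over about 400 µm. Test your modulator on the surviving response, remembering that this is release without spikes. In some cells, finish with 20 mM NBQX and 30 mM AP5 to confirm that it's synaptic. Consider 4-AP only if the pathway fails in TTX despite good light and expression.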